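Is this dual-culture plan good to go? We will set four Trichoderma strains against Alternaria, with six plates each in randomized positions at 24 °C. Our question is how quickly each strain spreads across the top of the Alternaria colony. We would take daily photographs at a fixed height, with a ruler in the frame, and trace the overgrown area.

Tracing an area invites doubt whenever it stands in for a total amount, because a picture leaves out thickness and anything underneath. Trichoderma can invade along the agar or grow more densely on the same patch, so a comparison of total colonization needs whole-colony harvests and specific qPCR.

That error depends on asking the picture about more than the surface. Your question is spread across the top, which is exactly what it records, so go ahead. Trace the overgrowth within each Alternaria outline, plot area against time for every plate, and compare the rates between strains with plates as replicates.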